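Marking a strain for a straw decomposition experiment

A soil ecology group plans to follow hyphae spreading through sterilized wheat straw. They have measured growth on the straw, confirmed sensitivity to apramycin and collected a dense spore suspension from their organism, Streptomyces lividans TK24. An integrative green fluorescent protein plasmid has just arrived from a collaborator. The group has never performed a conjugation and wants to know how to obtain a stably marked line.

Most workers would begin with E. coli ET12567/pUZ8002 and soy flour mannitol agar, and here they would be right. That pairing becomes a gamble when the recipient has no history of conjugation. For such an organism, the agar may determine whether anything is recovered, so casein starch agar belongs in the first experiment, ideally with a methylating donor for comparison. TK24 is a long-established laboratory host that readily yields exconjugants on soy flour mannitol. Neither the group's inexperience nor the intended use on straw changes that.

Heat the spores for ten minutes at 50 °C, cool them, and combine about 10⁸ with washed donor cells carrying the plasmid. Spread the mixture on soy flour mannitol supplemented with 10 mM MgCl₂. After 14–20 hours at 30 °C, apply nalidixic acid to suppress the donor and apramycin to select recipients of the plasmid. A parallel mating without the reporter plasmid should yield no resistant colonies. Verify integration in purified clones by PCR, and image them beside unmarked TK24, because hyphae can fluoresce naturally.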